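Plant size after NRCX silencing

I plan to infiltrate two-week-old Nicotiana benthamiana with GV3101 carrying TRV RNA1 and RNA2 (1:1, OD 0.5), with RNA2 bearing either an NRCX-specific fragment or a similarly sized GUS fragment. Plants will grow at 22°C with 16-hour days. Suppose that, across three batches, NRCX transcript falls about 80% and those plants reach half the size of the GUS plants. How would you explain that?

TRV infection and agroinfiltration can both slow growth, so the first question is whether the procedure could account for the small plants. To do so, it would have to affect the NRCX group much more than the controls. Here the GUS plants receive the same Agrobacterium strain, inoculum and virus, at the same age and under the same conditions. Their similarly sized insert also matters, because empty TRV vectors tend to cause harsher symptoms than those carrying an insert. The cost of infection and of running the silencing machinery is therefore shared, and does not explain a twofold difference repeated across three batches.

What distinguishes the groups is the NRCX-specific fragment and the resulting 80% fall in transcript. NRCX belongs to the NRC family of helper NLR immune receptors, but unlike its cell-death-executing relatives, it acts as a restraint on helpers such as NRC2 and NRC3. Weakening that restraint would be expected to raise immune signalling, and sustained defence activity suppresses growth through hormonal changes and diversion of resources. Size alone does not establish that mechanism, but it predicts increased expression of defence genes such as PR1, and some recovery of growth when those helpers are also removed.

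The plants are stunted because they have lost much of their NRCX. The gene is needed for normal growth under these conditions, most likely because it keeps NRC-dependent immunity in check.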